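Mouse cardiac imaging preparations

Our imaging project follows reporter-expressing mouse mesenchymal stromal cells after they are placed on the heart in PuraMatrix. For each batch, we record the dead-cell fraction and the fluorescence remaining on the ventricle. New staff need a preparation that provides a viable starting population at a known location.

1. Add no NaOH, because neutralizing first causes clumping and cell death. Do not salvage clumped batches by sonication, since survival recovers but the coat sheds within an hour.
2. Immediately before application, combine equal volumes of 1.6–2.0% peptide in 10% sucrose and cells in Hanks' balanced salt solution. Salt gradually sets the resulting 0.8–1.0% gel.
3. Accept pH 4–5, but check survival against saline at 10 and 60 minutes, because tolerance needs confirming in mouse cells.
4. Inspect the heart an hour after closure, because adhesion to slides can mislead.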